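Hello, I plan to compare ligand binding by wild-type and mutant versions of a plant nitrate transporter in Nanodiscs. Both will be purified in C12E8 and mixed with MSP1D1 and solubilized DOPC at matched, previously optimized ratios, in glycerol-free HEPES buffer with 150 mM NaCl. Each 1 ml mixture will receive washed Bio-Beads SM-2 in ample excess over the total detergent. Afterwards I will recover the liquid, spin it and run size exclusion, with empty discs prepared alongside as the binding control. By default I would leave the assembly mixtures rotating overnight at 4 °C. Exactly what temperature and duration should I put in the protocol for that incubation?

We need the lipid to stay fluid, the detergent to come out and the transporter to survive, so let's test the default against each. Nanodisc assembly is often run near the lipid's melting transition, which is why DMPC and DPPC protocols call for warmth. DOPC melts at around −17 °C, so at 4 °C we are already comfortably in the fluid phase and gain nothing on that score by warming.

Detergent removal is the more serious question. C12E8 has a low critical micelle concentration, about 0.1 mM, which makes dialysis slow, but Bio-Beads adsorb it well. Cold slows that adsorption, and we might worry about an incubation of an hour or two. With an ample excess of beads, continuous mixing and a whole night, we have both the capacity and the time. There is also no glycerol to interfere with assembly.

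Could overnight be too long? The beads take up some lipid and can take some protein, but they strongly favor detergent, and our ratios are already optimized. Shortening the incubation would trade a modest possible gain in yield for a greater chance of residual detergent. Warming would speed removal, but it would also stress the transporter while it is still in micelles, and a less stable mutant could then appear to bind poorly just because more of it had unfolded.

Finally, the two proteins might reconstitute with different yields. That would not favor another incubation condition, and the planned spin and size exclusion will remove aggregates and reveal poor assembly, while the empty discs cover binding to lipid and scaffold.

None of these risks gives us a reason to depart from the default. We can write: "Incubate with Bio-Beads at 4 °C for 16 hours with gentle end-over-end rotation," for wild-type, mutant and empty discs alike.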